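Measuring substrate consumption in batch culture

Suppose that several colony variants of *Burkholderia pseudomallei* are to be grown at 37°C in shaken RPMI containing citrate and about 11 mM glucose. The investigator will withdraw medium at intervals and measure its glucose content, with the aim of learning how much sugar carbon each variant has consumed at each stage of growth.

Glucose loss overstates consumption in these cultures. Roughly 30–90% of the supplied glucose accumulates temporarily in the medium as gluconate, even in a strain with no annotated glucose dehydrogenase. That carbon has yet to be consumed, and its share depends on the variant.

Follow both compounds over time in every variant, for example by proton NMR. With all concentrations in mM:

Net consumption = initial (glucose + gluconate) − remaining (glucose + gluconate).

Glucose alone gives the correct total once the gluconate has disappeared. Until then, report the fall in the sum.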